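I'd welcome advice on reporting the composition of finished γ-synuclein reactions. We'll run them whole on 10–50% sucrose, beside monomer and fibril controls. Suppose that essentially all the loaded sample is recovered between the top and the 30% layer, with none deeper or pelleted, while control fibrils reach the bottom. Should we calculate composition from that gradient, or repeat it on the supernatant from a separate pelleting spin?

The usual worry is protein sticking to the tube, but your full recovery would dispose of that. A subtler issue is that you're naming species by one coordinate, so any that overlap will be pooled. Counts of antiviral small RNAs can be inflated this way by other viral fragments of matching length. For synuclein, the overlap comes in 40–50% sucrose, where dense oligomers can be mistaken for fibrils.

In the case you describe, those layers and the pellet are empty, and the control shows that fibrils would have got there. There is no dense material to misassign.

Calculate directly from the gradient. Correct each fraction for its volume, take the zone occupied by the monomer control as monomer, and count the deeper material, through 30% sucrose, as light oligomers. Report fibrils as not detected.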